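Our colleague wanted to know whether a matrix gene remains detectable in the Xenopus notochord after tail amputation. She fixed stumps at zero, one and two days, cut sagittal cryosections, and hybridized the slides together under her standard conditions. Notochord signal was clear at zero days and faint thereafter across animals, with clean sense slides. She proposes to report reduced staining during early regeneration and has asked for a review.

First establish whether the tissue was sectioned before it met the probe. Here it was, so her standard comparison is appropriate.

The order matters because whole tails change in accessibility as they heal. A new amputation lets reagents into the notochord, whereas the epithelium present a day later helps keep them out. In whole mounts, that can imitate downregulation, and detection has to be worked out on healed specimens with longer digestion, washing and development. Cutting sections from those specimens after staining would carry the same artefact onto the slide.

Her blade exposed the notochord interior in every group before hybridization. Whether the tip had healed therefore had no bearing on probe entry. There is no reason to adopt the extended whole-mount treatment, and extra protease could damage her sections.

She should go ahead with the figure, showing equivalent planes through the notochord, photographed at the same settings, beside the sense controls. Her description of reduced staining is sound and supports a qualitative decline in the transcript.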